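Dear colleague,

A fluorescent fusion assay is meant to tell us how extensively two sets of membrane vesicles merge. Its replicates can match beautifully, yet exchanging the probes between sets can change the signal greatly, possibly because dyes transfer without fusion. Replication is silent about any decision built into every replicate. That brings me to your project.

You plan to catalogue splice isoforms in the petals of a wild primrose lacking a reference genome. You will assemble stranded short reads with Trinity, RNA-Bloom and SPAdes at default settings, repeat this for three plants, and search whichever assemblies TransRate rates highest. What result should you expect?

All three plants will pass through one scoring rule, so its influence will be as invisible as that of an unswapped probe arrangement. The analogy can't give the direction, but TransRate is known to favour correctness and low duplication while tolerating fragments. I expect SPAdes to win, perhaps every time, and you might mistake a sparse catalogue for limited splicing.

RSEM-EVAL could well prefer the other two. It has its own bias, rewarding completeness and, despite a size penalty, excusing duplication and misassembly. By choosing just one score you would largely have chosen your assembler. Labs don't all find this conflict, so please run both, with matching reads and a 200-base contig minimum. Then count proteins recovered nearly whole on single contigs, and assess duplicated BUSCOs separately. Real isoforms raise duplication too, so for your purpose accept extra redundancy where it buys full-length recovery, and state that choice beside both scores.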